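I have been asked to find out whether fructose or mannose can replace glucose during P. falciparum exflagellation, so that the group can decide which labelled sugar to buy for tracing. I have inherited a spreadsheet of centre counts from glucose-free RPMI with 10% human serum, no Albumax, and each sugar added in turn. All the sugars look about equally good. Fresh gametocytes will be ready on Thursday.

I cannot choose a tracer from these counts. Serum holds about 5 mM glucose, so every tube had around 500 µM. Exflagellation saturates near 300 µM, which means a useless sugar would look excellent.

My first impulse is to drop the serum, but then even glucose-fed males perform erratically, and I might reject a usable sugar. I will keep 0.1%, or 10 µL per 10 mL, in every wash and activation medium. That leaves about 5 µM glucose, a twentieth of the half-maximal requirement.

That level has limited support, from one strain, so I will first titrate our serum with and without glucose in three cultures. I need a concentration where the glucose arm reliably matches a control with glucose and 10% serum, and the sugar-free arm gives nothing.

Then I will compare no sugar with each sugar at 11.1 mM. Each tube gets three quick washes at 37°C in its own medium, followed by 100 µM xanthurenic acid at room temperature and a count at 20 minutes. The order can wait until both controls behave.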